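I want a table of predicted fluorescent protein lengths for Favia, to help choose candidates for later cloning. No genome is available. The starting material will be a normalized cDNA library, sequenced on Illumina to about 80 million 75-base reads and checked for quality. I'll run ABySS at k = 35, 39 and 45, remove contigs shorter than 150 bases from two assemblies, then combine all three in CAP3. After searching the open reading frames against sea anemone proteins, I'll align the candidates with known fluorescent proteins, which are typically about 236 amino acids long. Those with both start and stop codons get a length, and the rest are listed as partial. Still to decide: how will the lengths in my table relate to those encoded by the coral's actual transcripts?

Let's follow a transcript through to the table. We need only about 700 coding bases, and with 80 million reads from a normalized library, many fluorescent protein transcripts should be covered end to end. The 150-base filter may discard a few linking fragments, but that mostly costs us complete entries without altering their lengths.

Our first real concern is that corals carry several similar fluorescent protein genes and alleles. Short k-mers cannot always separate them, and CAP3 may merge them. But if we join the front of one paralogue to the back of another at a homologous position, we still get a protein of nearly the same length. That matters for primer design, yet usually moves our number by a few residues at most. Adding tens of residues takes a nonhomologous join or a duplicated segment, which should be less common and conspicuous in the alignment.

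Next, is our start codon the real one? A contig missing its 5′ end can offer an internal methionine and look complete, while an upstream ATG, genuine or misjoined, can lengthen the prediction. The fluorescent protein barrel tolerates little deletion, so our alignment will expose large truncations. Small ones are harder to spot, so we look for an in-frame stop upstream and for the start lining up with those of coral homologues.

We should therefore expect most complete entries to match the encoded lengths exactly or within a few residues, at roughly 220 to 240 amino acids, with no general shift. A value of 225 is perfectly ordinary for a coral protein. We can keep the plan, marking entries as partial if they lack the conserved N-terminus and as provisional if they are tens of residues too long. For those outliers and our cloning favourites, we map reads back across the contig, then confirm by RT-PCR and Sanger sequencing, since a correct length doesn't guarantee that the sequence comes from one transcript.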